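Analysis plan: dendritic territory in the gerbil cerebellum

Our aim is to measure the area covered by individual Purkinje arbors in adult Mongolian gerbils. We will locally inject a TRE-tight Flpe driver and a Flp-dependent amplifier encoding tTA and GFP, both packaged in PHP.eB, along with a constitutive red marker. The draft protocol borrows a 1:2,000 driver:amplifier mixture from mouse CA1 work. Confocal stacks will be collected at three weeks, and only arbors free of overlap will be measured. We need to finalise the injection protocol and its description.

We will first titrate the driver in gerbils, comparing 1:30, 1:300 and 1:3,000 with amplifier and marker constant, and scoring GFP-positive cells among red Purkinje cells. In mice, Purkinje cells match CA1 sparseness at about 1:30, with 30–300 times more driver, so we expect the borrowed mixture to fall short and will check. Our report can safely say that mouse values guided the pilot. Calling 1:30 optimal, or attributing the regional gap to promoter activity, would go too far. The main cohort will receive whichever ratio yields separable arbors at three weeks.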